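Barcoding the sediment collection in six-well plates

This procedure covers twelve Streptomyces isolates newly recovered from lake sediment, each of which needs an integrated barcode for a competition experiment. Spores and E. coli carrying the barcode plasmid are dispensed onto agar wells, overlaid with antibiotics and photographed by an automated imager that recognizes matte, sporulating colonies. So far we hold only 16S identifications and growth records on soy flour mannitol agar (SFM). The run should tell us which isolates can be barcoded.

1. Give every isolate both SFM wells and casein starch agar wells, each containing 10 mM MgCl₂. The agar can make the difference between many exconjugants and none, so an SFM-only screen may reject workable isolates. Growth records cannot settle this, and sporulation is an unproven guide.

2. Cross each agar with ET12567/pUZ8002 and S17-1. The former protects against restriction of methylated DNA, but without that barrier the methylating S17-1 can be over ten times as productive.

3. Include plasmid-free donor wells for every isolate and agar. They should stay blank, showing that selection works.

4. Overlay after 14–20 hours at 30 °C, then image for at least ten days, guarding against drying. An early endpoint misses late arrivals.

5. Inspect the wells by eye. Added magnesium can leave exconjugants glossy and bald, which the imager may ignore. Restreak these on selective agar lacking added magnesium or calcium, then test integration by PCR.

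6. Record the best combination separately for each isolate, because these preferences rest on narrow evidence and may vary across the collection.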